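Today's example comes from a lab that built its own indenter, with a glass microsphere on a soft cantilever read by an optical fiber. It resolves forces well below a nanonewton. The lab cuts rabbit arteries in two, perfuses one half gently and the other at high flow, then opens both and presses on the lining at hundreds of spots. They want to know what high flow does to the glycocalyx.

Whatever instrument you use, excised endothelium offers both covered and bare spots. Bare cells often stiffen with depth, which a brush model mistakes for a short coat on a stiff cell. Pool everything, even with medians, and lost patches look like thinning.

So fit every curve, then sort them with a two-component Gaussian mixture on log brush length and log deep-indentation modulus. Confirm that two clusters really exist and map into patches. The long, soft cluster is covered. For each half, report the fraction covered and, separately, the length from those spots alone.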